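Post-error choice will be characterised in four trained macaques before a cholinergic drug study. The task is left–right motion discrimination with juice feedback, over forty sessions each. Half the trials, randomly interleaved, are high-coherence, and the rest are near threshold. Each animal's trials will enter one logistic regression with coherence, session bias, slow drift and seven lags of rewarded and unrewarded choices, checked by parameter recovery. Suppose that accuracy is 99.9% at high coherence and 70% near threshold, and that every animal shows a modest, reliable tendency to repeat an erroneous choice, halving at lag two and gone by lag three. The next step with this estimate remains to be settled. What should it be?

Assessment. The estimate is meant to serve as a baseline for a drug comparison, so the question is whether anything other than the preceding choice is likely to have produced it. A wandering side preference is the first candidate, since it causes errors and then repeats them. Session bias and slow drift are already modelled, however, and parameter recovery checks that they can be separated from history. Leftover slow drift would also raise the weights across many lags, whereas these vanish by the third.

Brief disengagement is a second possibility. An animal that stops watching and holds to one side would produce short runs of identical errors. Such episodes would fall on easy trials as often as hard ones, because the two are randomly interleaved. An easy-trial error rate of 0.1% implies stimulus-blind responding on roughly 0.2% of trials, against 30% errors near threshold. That accounts for well under one error in a hundred, too few to justify a lapse mixture or a hidden-state model.

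The origin of the errors also bears on their meaning. Virtually all come from near-threshold trials, while more than half the rewarded choices come from easy ones. A direct contrast between rewarded and unrewarded weights would therefore mix feedback with previous difficulty. The stated result does not depend on that contrast, though. It describes repetition after an uncertain, incorrect decision, and those same conditions will apply during dosing. A brief internal bias could contribute alongside memory of the choice, but characterising the behaviour does not require settling that mechanism.

Finally, pooling could disguise differences between animals, but each was fitted separately over forty sessions and all four agree. The tendency is very probably real and adequately measured. The next step is to adopt each animal's estimate as its baseline and proceed to the cholinergic study with the same task and regression, comparing drug with vehicle within animal. No further characterisation is needed first.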